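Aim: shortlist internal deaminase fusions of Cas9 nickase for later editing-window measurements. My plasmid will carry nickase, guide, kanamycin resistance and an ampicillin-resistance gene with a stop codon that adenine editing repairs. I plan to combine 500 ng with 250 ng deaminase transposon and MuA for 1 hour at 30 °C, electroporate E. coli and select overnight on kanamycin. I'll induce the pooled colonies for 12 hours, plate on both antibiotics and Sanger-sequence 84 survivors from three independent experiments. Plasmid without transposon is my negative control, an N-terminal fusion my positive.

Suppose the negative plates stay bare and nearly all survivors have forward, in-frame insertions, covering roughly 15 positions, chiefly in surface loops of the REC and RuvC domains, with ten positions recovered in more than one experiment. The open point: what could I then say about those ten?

Let's follow what a survivor has to do. Kanamycin only requires the plasmid, so the first pool contains plenty of unmodified plasmids and useless insertions. Ampicillin then requires repair of the stop codon, which should need an active deaminase on a Cas9 that still binds its guide and opens the target.

Could we be collecting passengers, rescued by spontaneous reversion or untargeted deamination? The bare negative plates make reversion an unlikely source of many colonies. They don't test free deaminase, but the insertion pattern helps us there. Only about one in six random insertions within the coding sequence is forward and in frame, yet nearly all our survivors are. If merely expressing deaminase were enough, we'd also expect insertions throughout Cas9, including those that wreck its core. Concentration in surface loops argues that Cas9 function is being selected.

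Could recurrence just reflect a lucky clone or a Mu hotspot? Twelve hours of pooled growth can produce many siblings within an experiment, but it cannot put the same position into separate transposition reactions. Mu does have sequence preferences, which affect how often we sample a site, although a favoured insertion still has to pass selection. So colony counts are a poor ranking of activity, and positions missing from 84 survivors are not necessarily intolerant.

We should also ask how much activity survival demands. Repairing some copies of a plasmid over 12 hours may be enough, and adenine editing can occur without nicking. Modest and excellent editors could therefore both pass. That limits claims about efficiency, but it suits a shortlist.

We can say that those ten are reproducibly recovered sites where Cas9 tolerates the deaminase and the fusion supports adenine editing at this target in E. coli. They are a sound shortlist. We'd reclone each into a fresh backbone with unedited targets and measure efficiency and window beside the N-terminal fusion, keeping the other five or so as reserves.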